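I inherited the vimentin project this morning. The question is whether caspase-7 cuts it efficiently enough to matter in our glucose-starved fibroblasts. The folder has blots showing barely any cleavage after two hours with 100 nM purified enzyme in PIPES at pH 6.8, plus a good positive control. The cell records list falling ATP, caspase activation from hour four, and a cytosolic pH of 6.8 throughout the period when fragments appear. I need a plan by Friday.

I would distrust a faint band if the cells reached a pH that the assay had never covered, since acidity can change how well a caspase cuts a given protein. Here both sit at 6.8, so I can keep the buffer and go straight to dose and time.

I will try 100, 300 and 1,000 nM enzyme against 2 µM vimentin, alongside an enzyme-free tube, and quantify cleavage at 0, 30 and 120 minutes. If little is cut, I will report that vimentin is a poor caspase-7 substrate at pH 6.8.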